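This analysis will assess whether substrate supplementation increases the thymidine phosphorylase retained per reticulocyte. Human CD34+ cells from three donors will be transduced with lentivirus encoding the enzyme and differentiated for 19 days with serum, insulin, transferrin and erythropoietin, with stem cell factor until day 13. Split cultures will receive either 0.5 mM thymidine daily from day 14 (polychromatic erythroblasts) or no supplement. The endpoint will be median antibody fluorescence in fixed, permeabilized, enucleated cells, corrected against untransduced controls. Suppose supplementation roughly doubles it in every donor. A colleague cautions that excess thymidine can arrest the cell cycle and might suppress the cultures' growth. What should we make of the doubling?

Antibody staining of fixed, permeabilized cells reports the amount of enzyme protein in each cell. Gating on enucleated cells restricts the measurement to reticulocytes, and the untransduced controls remove background and endogenous signal. The median does not depend on how many cells a culture produces. Because each culture is split after transduction, both arms also start with the same donor background and vector load.

Excess thymidine slows DNA synthesis by expanding the dTTP pool and depleting dCTP, so it acts on cells that are still replicating. By day 14, most expansion is over, stem cell factor has been withdrawn, and polychromatic erythroblasts have only about one or two divisions left. The transduced cells also carry an enzyme that breaks thymidine down. Some loss of yield is possible, but fewer cells would not in itself make each one brighter.

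To explain a doubled median through reduced dilution, the bulk of the cells would have to skip a whole division and still enucleate, emerging as much larger reticulocytes. That is unlikely with late treatment of cells that consume the supplement, and it would be evident in the forward scatter collected with the fluorescence. Meanwhile, these cells are degrading much of their non-haemoglobin protein, so protection of the enzyme by bound substrate is a plausible source of a gain this large.

We will therefore read a doubling in all three donors as showing that thymidine supplementation from day 14 roughly doubles the thymidine phosphorylase protein retained in a typical reticulocyte. We will report the supplemented to unsupplemented ratio of corrected medians for each donor, describe the result as consistent with substrate stabilization, and keep the dosing schedule as planned.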